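An electrophysiologist would naturally assume that slow brain waves flip polarity at the same cortical depth in two-week-old rats as in adults, since the layers are equally thick. But immature middle-layer currents leave a deep generator dominant, so the adult landmark is much too shallow.

Similarly, a gene delivery vector with two reported receptors gets its dose set on ordinary cells. That dose mostly reflects the better receptor, and greatly overpredicts delivery to cells carrying only the other. Both rules credit a new subject with properties of the old.

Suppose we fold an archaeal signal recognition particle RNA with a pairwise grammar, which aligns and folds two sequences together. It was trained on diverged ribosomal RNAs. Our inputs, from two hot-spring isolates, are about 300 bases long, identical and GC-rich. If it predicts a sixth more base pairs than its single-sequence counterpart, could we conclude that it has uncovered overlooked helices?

Here too, the subject differs from the calibration cases in something the rule depends on, so the prediction may lean toward those cases. Diverged homologs are our adult rats and ordinary cells. Among them, the model probably learned that unchanged positions tend to pair. In our inputs even the loops are unchanged, so the new helices could be loops wrongly zipped shut.

We couldn't conclude it, then. On identical tRNAs or 5S rRNAs, such a grammar can add pairs without raising sensitivity, the share of true pairs found. Positive predictive value (PPV), the share of predictions that are right, drops about 7–10 points. For our RNA that is only a suspicion. Fold relatives of known structure alone and against themselves, and look for flat sensitivity with lower PPV. Meanwhile, keep the single-sequence fold, or find a partner of 55–80% identity.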